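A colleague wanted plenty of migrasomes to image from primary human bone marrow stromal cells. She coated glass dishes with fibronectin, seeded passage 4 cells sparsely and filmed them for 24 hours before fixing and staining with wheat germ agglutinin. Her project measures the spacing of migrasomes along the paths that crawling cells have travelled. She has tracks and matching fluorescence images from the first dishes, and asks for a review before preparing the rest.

The preparation suits her question, and she should keep using fibronectin.

The coating needs a second thought when the aim is the largest number of migrasomes per stromal cell, however they arise. These cells also make migrasomes while staying in place, as their edges pull back, so a surface chosen for crawling can lose on total yield. Poly-L-lysine is then the better starting point.

Her measurement, however, is spacing along a travelled path. A cell that stays put leaves no such path, and the migrasomes around it would add nothing to her data. Migrasomes on poly-L-lysine seem to come mostly from stationary cells, although that is only a qualitative impression, so switching could cost her the trails she needs.

She should coat the remaining dishes as before, keep the cells far enough apart that trails do not cross, and fix at about 24 hours. She can then match each trail to its track and measure the spacing. Because wheat germ agglutinin stains membranes generally, she should confirm a subset with TSPAN4.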